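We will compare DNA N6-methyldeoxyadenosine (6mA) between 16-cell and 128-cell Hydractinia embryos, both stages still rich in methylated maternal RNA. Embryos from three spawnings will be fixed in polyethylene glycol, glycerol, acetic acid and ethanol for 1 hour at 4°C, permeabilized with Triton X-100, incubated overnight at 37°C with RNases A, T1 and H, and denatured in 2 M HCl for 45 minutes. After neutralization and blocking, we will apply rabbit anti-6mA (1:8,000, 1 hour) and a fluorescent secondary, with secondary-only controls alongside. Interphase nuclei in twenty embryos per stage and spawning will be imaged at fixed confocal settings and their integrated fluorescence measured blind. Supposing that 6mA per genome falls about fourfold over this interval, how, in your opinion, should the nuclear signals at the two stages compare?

The main thing to weigh is that anti-6mA also recognizes methylated adenosine in RNA. To hide a fourfold fall, surviving RNA would have to contribute nuclear signal comparable to that from DNA. That seems unlikely here. Your fixative does not crosslink, so RNA should be accessible to the overnight RNase digestion, and the acid treatment and washes should help remove the fragments. Most maternal RNA is also cytoplasmic, outside the region you measure. A DNase-treated sample would confirm that the signal comes from DNA, which the secondary-only control cannot show.

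The HCl will remove some purines, including 6mA, but identical treatment should cost both stages a similar fraction. Nuclear size and replication state also deserve a thought. Integrating over the whole nucleus handles size, while differences in DNA content could shift the average by at most twofold, and probably much less across these rapidly cycling embryos.

I would expect the 128-cell nuclei to be clearly dimmer, with roughly a quarter of the background-subtracted integrated signal of the 16-cell nuclei. Use unsaturated stacks covering whole nuclei at comparable depths, and treat the ratio as approximate, since antibody staining is not perfectly linear.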